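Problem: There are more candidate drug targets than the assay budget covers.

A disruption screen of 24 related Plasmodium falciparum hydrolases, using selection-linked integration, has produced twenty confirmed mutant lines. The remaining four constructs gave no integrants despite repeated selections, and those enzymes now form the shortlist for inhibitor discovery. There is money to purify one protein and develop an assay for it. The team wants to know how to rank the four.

Solution: Establish whether parasites need any of the four before ranking them by ease of assay. This shortlist collects every bad construct and difficult locus along with any essential genes, and reselection does not remove them.

Budget for technical failure in around a sixth of dispensable targets. Among 24 genes, that alone could fill the shortlist. The figure rests on little evidence, so check your own rate, f, with genes known to be dispensable. If a fraction p of the family is essential and those genes always fail, a shortlisted enzyme is essential with probability p / [p + (1 − p)f]. At p = 0.05 and f = 1/6, you would back a dispensable enzyme about three times in four.

Relabel all four as undetermined, and drop any with a verified viable knockout elsewhere. Excise the catalytic regions of the rest with DiCre, confirm the loss, and follow growth against mock-treated cultures for about four cycles. Fund an assay only for an enzyme whose loss stops proliferation. It is possible that none will qualify.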